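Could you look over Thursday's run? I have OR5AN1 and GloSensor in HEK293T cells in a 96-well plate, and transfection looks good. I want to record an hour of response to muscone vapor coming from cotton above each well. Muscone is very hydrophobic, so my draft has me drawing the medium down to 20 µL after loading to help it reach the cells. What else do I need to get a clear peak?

Change that 20 µL to 50 µL, and match it across the plate. Your draft could cost you about two thirds of the peak, even with a musk. A shorter diffusion path looks helpful on paper, but a shallow layer may dry or osmotically stress the cells and holds less substrate. The actual cause is unsettled.

Give the cells two hours at 37 °C in CO2-independent medium plus 4% GloSensor reagent. With 50 µL remaining, suspend a 7 mm cotton ball in each well and allow 20 minutes in the reader. Wet it with 150 µL of aqueous muscone, initially 100 µM, and collect your hour at five-second intervals. Include forskolin on cotton to reveal liquid leaks.

This advice rests on few receptors, so follow up with volumes 10 µL apart, including larger ones that stay below the cotton. Subtract time-matched unstimulated signals at each volume, set the corrected 50 µL peak to 100%, and compare at least three independent runs. Should a fixed final concentration of forskolin in the medium also perform poorly in shallow wells, suspect the cells or reporter.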